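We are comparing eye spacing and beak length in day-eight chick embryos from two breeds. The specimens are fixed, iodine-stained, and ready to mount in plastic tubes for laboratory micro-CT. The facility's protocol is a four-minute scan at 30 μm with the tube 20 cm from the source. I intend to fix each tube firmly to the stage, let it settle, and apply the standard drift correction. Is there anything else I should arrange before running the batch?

Your plan is suitable as it stands. Moist embryos need extra protection when they spend hours close to the source for submicron imaging. There, radiant heat can blur and deform layers one cell thick, and wrapping the tube in reflective Mylar is worthwhile because software cannot reverse the deformation. Your protocol is a brief, coarse scan far from the source. It gives negligible opportunity for such heating, so you can go ahead without a wrap.

1. Confirm that both breeds had the same fixation and staining schedule. Contrast preparation can shrink tissue, and unequal treatment could look like a breed difference.

2. Support each embryo in your usual mounting medium, without pressing on the beak. Close the tube so that the specimen stays moist.

3. Fasten the tube rigidly and check that the head remains in view through a whole revolution.

4. Allow the mount to reach cabinet temperature, particularly if it has come from the refrigerator. On the first specimen, take two projections at the same angle a few minutes apart. If they disagree, look for a loose holder or a slipping embryo, and let it settle longer.

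5. Run the facility's protocol with identical settings throughout, alternating between breeds. Reconstruct with the normal drift correction.

6. Look through the slices for doubled edges, and remount and repeat any specimen that moved. Then threshold the head and place your landmarks, ideally without knowing the breed.

7. Repeat the landmarks on a few heads to estimate your measurement error. Report the distances as those of fixed, stained specimens, since living dimensions may be larger.

Reconsider shielding if you later bring much younger embryos up to the source for long scans of individual cell layers.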